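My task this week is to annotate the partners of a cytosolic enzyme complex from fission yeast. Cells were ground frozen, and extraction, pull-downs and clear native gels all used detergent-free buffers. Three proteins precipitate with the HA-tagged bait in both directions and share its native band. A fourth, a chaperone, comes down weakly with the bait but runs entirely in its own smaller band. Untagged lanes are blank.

Calling a protein merely associated because it misses the native band can mislead when detergent has stripped it from a membrane complex. There I would lower the detergent first, check untagged lanes and disregard failed reverse pull-downs. But these samples never met detergent, so there is nothing to titrate, and the ordinary reading stands. I'll list three subunits and record the chaperone as associated. Since such criteria have a mixed record across labs, I'll confirm the pattern in a fresh extract, as I would for any assignment.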